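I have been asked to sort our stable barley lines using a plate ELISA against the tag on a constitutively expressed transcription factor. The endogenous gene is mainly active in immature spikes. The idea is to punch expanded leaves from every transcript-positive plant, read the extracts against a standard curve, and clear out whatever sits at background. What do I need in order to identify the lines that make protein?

Each well reports the protein present at harvest, so background need not mean none was made. Wheat overexpressing tagged PLATZ1 makes it in expanded leaves, yet these blot blank while apices and young stems give bands. I can imagine my ELISA missing a barley factor likewise. I will compare immature spikes with leaves at equal total protein, including untransformed tissues. Where leaves read blank, I will also assay that line's leaf protoplasts after two and four hours with 50 µM MG132 or just DMSO. No transcript-rich plant gets cleared out before both checks.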